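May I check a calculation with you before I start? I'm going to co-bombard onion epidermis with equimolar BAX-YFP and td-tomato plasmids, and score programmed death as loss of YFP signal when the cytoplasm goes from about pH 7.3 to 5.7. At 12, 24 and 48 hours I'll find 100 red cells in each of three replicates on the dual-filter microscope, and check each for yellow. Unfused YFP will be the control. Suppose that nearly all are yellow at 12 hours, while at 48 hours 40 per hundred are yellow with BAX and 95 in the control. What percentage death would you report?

Let's start with what could make a red cell lose its yellow, or vanish from our count. The gold and helium blast wound cells, and peeling and holding the tissue stress them, but both arms share that treatment. An acidic mounting fluid would mainly quench cells whose membranes have already failed, and the lamp could bleach YFP. With 95% of controls still yellow, these effects together are small.

Next we have the plasmids and the YFP tag. A cell receiving only the red plasmid would look dead, but nearly all are yellow at 12 hours, so co-delivery worked and the fusion is visible. Faster turnover of the fusion would have to extinguish it in over half of otherwise healthy cells, which is unlikely while expression continues.

Then we have td-tomato and the filters. Its pKa is about 4.7, so it stays bright at pH 5.7 while YFP largely goes dark. Red bleeding into the yellow channel evidently isn't preventing us from seeing negatives. Fully disintegrated cells could lose red too and drop out, but we would need to lose a quarter of all transformed cells to move 60% to 70%, and that would only strengthen the effect.

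So we report 60% death with BAX against 5% in the control at 48 hours, defined as red cells lacking YFP signal. That is an excess of 55 percentage points. If we want a background-corrected figure, it is (95 − 40)/95, or about 58% of the cells that would otherwise have stayed yellow.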